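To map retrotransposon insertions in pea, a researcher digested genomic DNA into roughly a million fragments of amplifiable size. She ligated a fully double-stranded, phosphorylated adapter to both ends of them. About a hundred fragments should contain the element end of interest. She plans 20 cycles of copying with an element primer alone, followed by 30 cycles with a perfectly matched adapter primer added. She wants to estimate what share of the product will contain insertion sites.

Products arise here from element-to-adapter priming and from adapter-to-adapter priming. With T targets and L linear cycles, the first route supplies about TLp templates, where p is the probability that the general primer acts. With N fragments, the second supplies about Np². Their ratio is TL/(Np).

Simple fragment counting misleads when p is tiny, as it likely is for a highly degenerate primer allowed only a few permissive cycles. Needing two events then suppresses background strongly.

Her fragments, however, carry exact adapter-primer sites at both ends. Thus p is near one, and the ordinary count applies:

Junctions/background ≈ TL/N = (100 × 20)/1,000,000 = 0.002.

Only about 0.2% of the templates are junctions, and exponential amplification of both classes will not rescue that share.

She should enrich in the standard way. She can biotinylate the element primer, perform the linear copying, capture the extended strands on streptavidin beads and wash away other DNA. She then amplifies with a nested element primer and the adapter primer, and sequences the products to confirm the element boundary.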